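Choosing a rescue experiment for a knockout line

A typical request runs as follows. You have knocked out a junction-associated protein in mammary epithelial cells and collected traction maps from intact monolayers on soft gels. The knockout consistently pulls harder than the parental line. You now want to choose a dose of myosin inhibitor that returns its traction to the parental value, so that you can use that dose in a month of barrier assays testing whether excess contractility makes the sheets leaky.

Measure both lines at about 80% coverage and at full closure before choosing any dose. Parental traction may drop as much as roughly threefold between these states. A knockout that simply stays level could rank below its parent before closure and above it afterward, and your rescue would target a general excess of contractility that you have never shown.

1. Pilot seeding densities for each line. All groups must reach their targets after equal culture time, or culture age will confound the comparison. Include intermediate coverages to locate any parental drop.
2. Run all four conditions together, so that day effects are shared. Start with two or three gels each in at least three independent experiments, and add more if the pilot is variable.
3. Record coverage and cells per area for every field. Never pool almost closed fields with closed ones, because their baselines may differ sharply.
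4. Compute T = sqrt(mean(tx² + ty²)) from the two traction components with identical reconstruction settings. Use only cell-covered area, since bare gel distorts the average.
5. Average by gel and then by experiment, because fields are not independent replicates. Calculate E = ln(T_knockout / T_parental) in each state, then E_confluent − E_subconfluent with a confidence interval across experiments. Merging states could cancel opposite effects.
6. Plot absolute traction against coverage. This matters most, because ratios hide which line moved. Accept a flat response only if its interval is narrow and traction exceeds noise.
7. Plot traction against cell density, since a less crowded knockout could account for some of the difference.

If the knockout is higher in both states, the myosin titration has a sounder basis. If only the parent falls, plan the rescue around restoring that drop. Reversal has little evidence behind it and no proven mechanism, so let these measurements decide.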